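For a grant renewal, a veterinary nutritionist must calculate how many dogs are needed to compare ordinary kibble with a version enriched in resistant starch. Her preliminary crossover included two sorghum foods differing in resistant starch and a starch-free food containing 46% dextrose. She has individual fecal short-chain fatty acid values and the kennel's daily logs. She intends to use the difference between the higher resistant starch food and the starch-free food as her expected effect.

Start with what produces that difference:

Observed gap = resistant starch effect + effect of control intolerance + other diet effects and noise.

A food that is nearly half dextrose can draw water into the intestine, the probable reason it can cause diarrhea. Fecal fatty acids may then fall by more than half. Neither proposed kibble carries that sugar load, so the intolerance term would vanish from the new experiment.

For a crossover with 80% power and two-sided 5% significance, n ≈ 7.85 × (s/d)², where s is the standard deviation of within-dog differences and d is the expected effect. Overstating d threefold therefore gives roughly one ninth of the dogs required.

Read the logs before choosing d, since laboratories differ in what they see. Look for stool scores of 3.5 to 4, where 1 is liquid and 5 is hard, with steady intake and weight. If the dextrose food caused diarrhea, exclude it from this calculation. Dry matter correction will not repair it. Estimate s from the tolerated sorghum foods and set d to the smallest worthwhile difference, recognizing that modest resistant starch changes may barely move total fatty acids.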